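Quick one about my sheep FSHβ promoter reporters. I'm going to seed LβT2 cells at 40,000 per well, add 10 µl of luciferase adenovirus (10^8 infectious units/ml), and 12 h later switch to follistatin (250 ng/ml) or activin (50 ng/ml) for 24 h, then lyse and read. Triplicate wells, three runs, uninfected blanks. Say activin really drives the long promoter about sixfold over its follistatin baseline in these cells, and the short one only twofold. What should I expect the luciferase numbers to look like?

Let's start with the dose. Ten microlitres at 10^8 units per ml gives us a million infectious units on 40,000 cells, or about 25 per cell. That is an ordinary dose for a replication-defective reporter adenovirus and should give useful transduction without much toxicity.

Could it put a ceiling on the signal and squeeze the sixfold response towards the twofold one? We would need the promoter copies to soak up a limiting factor, or luciferase output to exceed what the cells or reader can handle. We are delivering tens of copies at most of a fairly weak promoter, against a genome that already has thousands of Smad-binding sites, so neither is likely. If the brightest lysate reads near the instrument's limit, a simple dilution will tell us whether it is still linear.

What about luciferase made during the first 12 hours, when the cells' own activin is still acting? That could lift the follistatin baseline if it persisted. But ordinary firefly luciferase has a half-life of roughly three to four hours in cells, so 24 hours gives us six or more half-lives. Even allowing for signalling and mRNA to decay first, little should remain, and activin has ample time to build its response.

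So after subtracting the uninfected blanks, we should expect activin wells to read about six times their follistatin partners for the long promoter and about twice for the short one. For illustration, a baseline of 1,000 units would become roughly 6,000 or 2,000, respectively. Absolute counts depend on the reader and virus preparation, and the two baselines needn't match, so we compare each construct with its own follistatin wells.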